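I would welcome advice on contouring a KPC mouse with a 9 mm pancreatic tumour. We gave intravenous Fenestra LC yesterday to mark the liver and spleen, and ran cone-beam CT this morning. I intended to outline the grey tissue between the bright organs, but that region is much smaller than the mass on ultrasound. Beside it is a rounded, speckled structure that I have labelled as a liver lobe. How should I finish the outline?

Images taken a day after injection show where the iodinated lipid has accumulated, and in KPC mice that includes the pancreatic tumour. Dense stroma and weak blood flow limit early delivery without preventing gradual uptake. The result is a mixture of regions, some as dull as kidney and others about as bright as liver. Your speckled lobe may well be tumour.

First, remove its label and follow it through all three planes. See whether it really joins the liver or spleen, and compare its size and position with the ultrasound.

If it matches the mass, draw around the entire structure, taking in both bright and dull patches. Selecting only grey tissue would discard enhanced tumour, while selecting only bright tissue would discard the rest.

You can recheck later in the week, since enhancement can survive six days, becoming strongest at the rim.

There is too little evidence to set a Hounsfield cutoff, and uptake does not prove malignancy. At necropsy, confirm the location and image the removed tumour alongside liver, spleen and kidney.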